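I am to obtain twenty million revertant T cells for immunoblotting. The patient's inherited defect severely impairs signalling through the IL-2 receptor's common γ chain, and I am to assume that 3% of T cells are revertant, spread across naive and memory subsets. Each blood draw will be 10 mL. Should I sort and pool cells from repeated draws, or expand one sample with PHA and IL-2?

Growing a mixture to obtain its rarest member makes me pause, since culture dilutes whatever divides least. In LFA-1 deficiency, revertant memory cells can fail to proliferate while deficient cells expand normally. They virtually disappear from lines, sorting can't be expected to make them grow, and they have to be studied uncultured.

That outcome needs deficient cells that outgrow the repaired ones. Here, though, the defective protein is part of the receptor for the very growth factor I would supply, so the deficient cells are the handicapped ones. The revertants also include naive cells, which should have plenty of divisions ahead of them. Selection runs in my favour, and repeated bleeding would gain nothing. I'll stimulate one sample with PHA, expand it in IL-2, and characterise the line as usual.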